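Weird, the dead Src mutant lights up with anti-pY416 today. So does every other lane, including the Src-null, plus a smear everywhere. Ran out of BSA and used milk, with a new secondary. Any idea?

My bet is the new secondary, either too concentrated or binding nonspecifically. With the Src-null lit up and a smear everywhere, this blot says nothing about your mutant's activity. Milk is the next suspect, since its phosphoproteins can raise background with phospho-antibodies, although it often just weakens the signal.

To separate them, run wild-type and null lysates on replicate strips. Probe one in milk with secondary alone, and two with primary plus the new secondary, one in milk and one in BSA. Signal without primary implicates the secondary, so check its host and target species, dilute it to around 1:10,000 to 1:20,000, or borrow the old one. If only the milk strip with primary is dirty, blame the milk.

For the repeat, borrow some BSA and use 5% in TBST for blocking and primary, with three ten-minute washes after each antibody. A protein-free blocker also works. Make fresh primary dilution, because today's now contains milk, and use a fresh membrane.

If a sharp band near 60 kDa survives in the null, it is probably another Src family kinase, since anti-pY416 recognizes the same site in Yes and Fyn. Those kinases can also phosphorylate dead Src. In that case, immunoprecipitate Src before blotting, and judge its activity by a substrate or kinase assay.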